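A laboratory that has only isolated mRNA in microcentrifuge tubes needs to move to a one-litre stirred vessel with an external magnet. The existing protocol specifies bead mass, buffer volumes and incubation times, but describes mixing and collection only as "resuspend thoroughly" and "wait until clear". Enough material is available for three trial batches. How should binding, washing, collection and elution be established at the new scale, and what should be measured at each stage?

Keep the tube ratios and incubation times, and establish mixing and collection first with reusable RNA-loaded beads in the actual process buffers. Loaded 1 µm beads can clump in water and collect misleadingly fast, yet stay single in SDS-containing binding buffer, so design for single beads. Find the lowest impeller speed giving equal top and bottom turbidity, then time magnetic collection to 99% clearance.

Use batch one to establish binding, sampling unbound mRNA at 2, 5, 10 and 20 minutes. Use batch two to set washing and elution, following wash A260, conductivity, bead loss and clumping by microscopy, then eluted yield against time and actual liquid temperature, typically 65 to 75 °C. Confirm the fixed settings with batch three.

Run a tube control each time, comparing yield, integrity, residual rRNA and bead carryover, and keep every fraction to trace losses. Collection is the likeliest bottleneck because magnetic force falls steeply with distance. If it exceeds about 15 minutes, use a shallow vessel or flow-through separator.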